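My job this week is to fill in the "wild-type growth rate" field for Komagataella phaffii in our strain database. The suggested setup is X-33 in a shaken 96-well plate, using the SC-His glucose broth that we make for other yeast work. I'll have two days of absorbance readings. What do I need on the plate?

I need histidine wells, because X-33 grows more slowly in SC without it, even though it counts as His+. I also need its ancestor CBS7435, since X-33 carries over 70 mutations that no supplement removes. I'll replicate both strains with and without histidine, and compare lags and exponential slopes of ln(OD) separately. If histidine helps X-33 alone, the limitation belongs to that stock. The wild-type field gets the CBS7435 rate. X-33 gets its own entry, medium specified, measured with histidine unless I see no benefit.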